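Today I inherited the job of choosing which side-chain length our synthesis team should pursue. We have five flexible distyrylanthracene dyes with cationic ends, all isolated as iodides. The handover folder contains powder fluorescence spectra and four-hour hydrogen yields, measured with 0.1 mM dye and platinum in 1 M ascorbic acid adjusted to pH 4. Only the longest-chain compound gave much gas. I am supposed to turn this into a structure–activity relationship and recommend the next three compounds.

A hasty ranking would call the shorter dyes poor photocatalysts when they may simply have been dissolved. These molecules waste excitation through motion until they aggregate. Molar ascorbate looks salty enough to assemble them, but it can displace their counterions and dissolve them instead. The trace of iodide that came with each dye guarantees nothing.

So I need comparable assemblies before I fit any trend. For each dye, I'll titrate sodium iodide into the real donor solution, spanning 25 mM, follow fluorescence quantum yield to its plateau and look for particles under the microscope. Then I'll remeasure hydrogen there, with a matched vial receiving water. Iodide at this level still permits platinum catalysis. Filtering a reacted sample and retesting both fractions should show that activity stays with the solid.

Every sample must be formed quickly, with the same thermal history. Annealing can lower activity about tenfold while dimming emission far less, so brightness cannot replace gas measurements. That figure has little replication behind it, and I'll run repeats before recommending any compounds.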